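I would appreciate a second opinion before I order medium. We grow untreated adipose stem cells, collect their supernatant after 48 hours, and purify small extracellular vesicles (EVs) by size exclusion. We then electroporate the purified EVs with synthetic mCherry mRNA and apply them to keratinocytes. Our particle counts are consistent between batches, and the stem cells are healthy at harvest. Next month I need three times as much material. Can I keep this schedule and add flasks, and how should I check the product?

A hasty answer would shorten your collection to the first 8–16 hours, costing you particles for no gain in loading. Early harvest matters when the producer cells themselves are nanoelectroporated with plasmid. Their EV mRNA can peak within about 8 hours and then decline while particles keep coming. Your pulses are applied to purified vesicles. The stem cells encounter neither the pulses nor the cargo, so they have no burst of loading for you to miss. Keep the 48-hour schedule and scale up as you proposed.

1. Triple the culture area, with a little extra for quality checks. Hold passage range, seeding density and medium volume per area constant so that the batches remain comparable.
2. Harvest at 48 hours and record cell number and viability. Process some unused medium as a particle blank.
3. Clarify, concentrate and run size exclusion as before. Use additional columns if needed, since overloading worsens separation from protein.
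4. Count the particles and electroporate at your established EV concentration, RNA ratio and volume. Run more cuvettes to handle the extra material. Include an unpulsed mixture and RNA pulsed without EVs, because surface binding and RNA aggregates can both resemble loading.
5. Digest unprotected RNA with RNase, inhibit the enzyme, and repurify. Treat one aliquot with detergent plus RNase to check that protection depends on a membrane.
6. Measure mCherry copies by RT-qPCR against a synthetic mRNA curve and recount the particles. Divide protected copies by recovered particles to obtain average loading, and compare the signal with both controls.
7. Check for full-length transcript, then compare keratinocyte fluorescence with that from a small batch at the same particle dose.

If loading is disappointing, look first at the vesicle electroporation and cleanup, since those steps determine how much mRNA your product retains.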